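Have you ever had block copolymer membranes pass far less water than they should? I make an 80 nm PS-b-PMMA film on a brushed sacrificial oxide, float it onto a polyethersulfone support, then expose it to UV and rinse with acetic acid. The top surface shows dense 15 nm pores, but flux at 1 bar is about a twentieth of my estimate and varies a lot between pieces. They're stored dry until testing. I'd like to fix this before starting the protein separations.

The likeliest problem is incomplete wetting after dry storage. Air trapped in 15 nm PS pores can resist far more than 1 bar, and patchy wetting would explain the scatter. Soak a piece in 50% ethanol for 10 minutes, exchange into water without letting it dry, and retest. If flux jumps, store future membranes wet from the acid rinse onward.

Next, test bare PES given the same UV, acid and drying. Ultrafiltration grades can collapse on drying once their humectant is washed out, and UV damages PES. If this control is slow, use a more open support, around 0.1 µm, and do the UV exposure before floating. Check that your estimate includes support resistance and blocked area, since only pores over support openings contribute much.

If both checks pass, suspect pores that don't span the film. At 80 nm, cylinders can look perpendicular on top but turn or end underneath, and brush may come away with the film. Flip a piece and image its underside by SEM. A few seconds of gentle oxygen plasma on that face should open a thin skin, whereas buried misorientation calls for retuning the brush or going down to about 40 to 50 nm.

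Before the proteins, confirm that 30 nm gold particles are rejected, because cracks also improve flux, and the scatter could partly reflect leaks.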